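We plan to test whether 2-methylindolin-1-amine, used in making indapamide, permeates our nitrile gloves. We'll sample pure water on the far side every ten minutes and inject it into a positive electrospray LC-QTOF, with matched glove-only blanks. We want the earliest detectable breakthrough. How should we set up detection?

Best answer: Most people would worry about glove leachates, but your blanks will reveal those.

Consider instead that you're detecting a reactive compound by a process that can itself drive reactions. That can shift signal into forms you'd attribute to something else. In DNA footprinting, a modified thymine is cut, nobody knows how, by chemistry aimed at guanine, and its bands get misread as guanines.

Your amine could similarly arrive in disguise, making breakthrough look late and the gloves safer than they are.

It can register mainly two hydrogens below [M+H]⁺, probably from oxidation during spraying. Acquire full scans and use m/z 147.0917 ±0.003 as your main trace. Don't insist on the weak 149.1073 in early samples. This default has little evidence behind it, so test both ions in a freshly spiked blank. Finally, match retention time to that spike, because the degradant 2-methylindol-1-amine gives 147.0917 simply by protonation.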